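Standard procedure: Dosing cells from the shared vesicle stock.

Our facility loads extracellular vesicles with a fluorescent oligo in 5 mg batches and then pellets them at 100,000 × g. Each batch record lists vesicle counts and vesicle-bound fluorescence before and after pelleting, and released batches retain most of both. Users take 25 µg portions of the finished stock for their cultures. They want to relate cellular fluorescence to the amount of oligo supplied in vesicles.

Ultracentrifugation can wipe out the signal when only tens of micrograms are spun. These batches are spun at milligram scale with documented recovery, so use the usual purified stock.

1. Keep the pelleting step, because free oligo would inflate the measured dose.
2. Quantify oligo in the resuspended stock against fluorescence standards, since only part of the input loads.
3. Dose cells for four hours, then wash them to remove leftover material.
4. Run flow cytometry, subtract untreated-cell fluorescence to remove background, and plot the result against dose.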